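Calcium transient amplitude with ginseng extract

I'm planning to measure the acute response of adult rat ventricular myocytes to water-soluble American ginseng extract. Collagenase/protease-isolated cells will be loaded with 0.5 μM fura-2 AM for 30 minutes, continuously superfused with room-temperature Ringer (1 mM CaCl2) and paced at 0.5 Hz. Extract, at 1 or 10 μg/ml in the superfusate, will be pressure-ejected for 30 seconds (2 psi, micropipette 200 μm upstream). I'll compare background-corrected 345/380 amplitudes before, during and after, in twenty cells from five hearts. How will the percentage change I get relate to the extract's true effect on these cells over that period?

I'll start with the extract in the pipette. It is water-soluble and made up in the same Ringer that bathes the cell, and 10 μg/ml is far too little material to shift osmolarity or bind an appreciable share of 1 mM calcium. Once ejected, it travels downstream, mixing with the bath at the edges of the plume. A well-aimed, sustained puff should establish steady exposure early in the 30 seconds, although the cell may see somewhat less than the pipette concentration. That qualifies the dose, but it doesn't create a response.

The fluid also carries momentum, so I wonder whether the puff itself could alter the transient. Myocytes do respond to strong shear, but the jet would have to stay forceful all the way to the cell. With an ordinary fine tip, the 2 psi is spent mostly across the tip, and the small outflow slows greatly over 200 μm. The cell is already under flow, and both fluids are at room temperature with the same salts. I would expect any artefact to be small, mattering only if the ginseng response were itself just a few percent. A few Ringer-only puffs would establish that floor.

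Next I follow the calcium into the optical signal. Light fura-2 loading adds only modest buffering, present in all three periods, and the ratio largely cancels movement and dye loss. Such dilute extract in a thin layer should contribute little absorbance or fluorescence. The ratio does flatten as calcium rises, so a large increase would be somewhat compressed, but ordinary paced transients remain below saturation.

I therefore expect the percentage change to give the right direction and approximate size of the extract's true effect over those 30 seconds, with washout helping to separate it from drift. I would run it as planned and report it as a change in fura-2 ratio amplitude at the stated pipette concentrations.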